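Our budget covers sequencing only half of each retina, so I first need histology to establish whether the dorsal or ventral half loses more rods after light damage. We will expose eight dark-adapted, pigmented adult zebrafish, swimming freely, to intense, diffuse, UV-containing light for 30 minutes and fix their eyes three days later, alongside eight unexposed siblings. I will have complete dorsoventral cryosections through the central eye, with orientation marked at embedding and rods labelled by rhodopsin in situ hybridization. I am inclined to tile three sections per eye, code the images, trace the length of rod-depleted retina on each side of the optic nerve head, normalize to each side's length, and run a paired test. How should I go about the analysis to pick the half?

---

A gap in rhodopsin signal marks missing transcript, which could mean either dead rods or stressed survivors. By three days after intense light, much of the rod death should have occurred, and a thinned outer nuclear layer should accompany it, so I am comfortable using the label to locate damage. Normal regional differences in rod density could also resemble depletion, but the unexposed siblings supply that baseline. Three sections from one eye are not independent, which is easily handled by averaging within each fish.

The step I trust least is treating the two sides of the optic nerve head as the two halves to be sequenced. In zebrafish, the nerve head lies ventral to the retinal center. Diffuse light in freely swimming fish also tends to damage a central, roughly horizontal band while sparing the periphery. Much of a central lesion could therefore be scored as dorsal simply because of where the landmark sits.

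Would normalizing fix that? Suppose the retina runs from 0 at the ventral margin to 100 at the dorsal margin, with the nerve head at 40 and a perfectly centered lesion from 35 to 65. The ventral score is 5 out of 40, or about 13 percent, and the dorsal score is 25 out of 60, or 42 percent. A paired test could be highly significant, yet cutting that retina into equal halves would put identical damage in each. Coding the images cannot remove this bias. I am sure of the geometry, though less sure how large the effect will be in these fish.

I would keep the tiling and coding, but map rod depletion along the whole arc from margin to margin, relative to siblings at matching positions. Divide each profile at the arc midpoint, make the eventual dissection follow that same boundary, and calculate one dorsal-minus-ventral difference per fish with a paired confidence interval. Pick the half that clearly loses more. If the lesion straddles the midpoint about evenly, either half will serve.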